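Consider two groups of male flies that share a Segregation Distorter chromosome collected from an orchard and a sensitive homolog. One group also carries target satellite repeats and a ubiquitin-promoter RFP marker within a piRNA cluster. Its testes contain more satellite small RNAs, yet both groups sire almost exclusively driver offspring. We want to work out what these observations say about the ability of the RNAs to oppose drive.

Sequencing measures active RNAs, A, plus inactive RNAs, I. Drive can respond only to A. A strong promoter inside the cluster might redirect transcripts into I, so a rise in A + I need not raise A. Irrelevant RNAs and masked RNAs therefore predict identical data at any sample size.

To separate them, remove the promoter while keeping the repeats. Use Cre if loxP sites flank RFP, or editing otherwise, and verify by PCR. Then remeasure RNAs and drive in matched parental, marked, and excised males, scoring at least ten each. This also tests for masking, which has little evidence behind it and no established mechanism.

With true transmission k and relative viability w, driver and non-driver counts satisfy D/N = wk/(1 − k). Hence k = D/(D + wN), where w is the corresponding progeny ratio from heterozygous females.

Finally, if the RNAs cause suppression, raising them from their native locus should reproduce it. Kipferl loss tests that prediction only when replicated sequencing establishes a small RNA increase in the assayed genotype's testes, and it also disturbs other repeats. Agreement, together with suppression appearing only after excision, implies probable masking.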